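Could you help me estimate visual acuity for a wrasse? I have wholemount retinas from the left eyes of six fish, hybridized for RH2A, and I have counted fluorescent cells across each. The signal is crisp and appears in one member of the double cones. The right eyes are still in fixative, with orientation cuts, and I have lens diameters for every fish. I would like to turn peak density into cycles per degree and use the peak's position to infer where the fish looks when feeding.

Take the peak from your right eyes. Hybridization can leave too few labelled cones, apparently because processing removes photoreceptors, even when the survivors look crisp. That would lower your acuity estimate, and uneven loss could shift your inferred line of sight.

1. Compare fluorescence with brightfield in intact patches throughout the left retinas. Confirm that virtually every double cone has exactly one RH2A member.
2. Mount the right retinas unhybridized, photoreceptor side up. Count double-cone pairs and single cones separately at about 200 systematic random sites with an optical fractionator. Aim for a coefficient of error below 0.1, sampling more finely near peaks.
3. Divide counts by frame area in mm². If step 1 holds, RH2A cell density equals pair density.
4. Smooth with a Gaussian kernel matched to the grid spacing. Carry this map's peak value and position into your optical calculations.
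5. Divide your original densities by the new ones in matching regions. Ratios below one suggest loss or failed labelling, although shrinkage can hide both.

There is no established correction factor that would rescue the original counts.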